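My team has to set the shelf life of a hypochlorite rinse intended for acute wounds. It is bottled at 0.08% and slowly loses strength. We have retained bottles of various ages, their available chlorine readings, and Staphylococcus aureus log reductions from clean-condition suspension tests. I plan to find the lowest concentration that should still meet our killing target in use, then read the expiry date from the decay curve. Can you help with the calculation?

First remeasure that minimum concentration with peptides present. Use an inoculum in saline broth containing 15 g/L casein peptone and 5 g/L soy peptone, mixed equally with 3 g/L albumin. After two minutes, add four times that combined volume of aged rinse, neutralizing at your intended contact time.

Clean conditions let weakened chlorine pass when exudate would inactivate it, making your expiry too late. Protein-rich erythrocyte loads could make it needlessly early. Since this substitute is only tentatively supported, verify the threshold in similarly diluted acute exudate. Then find where your decay curve's lower confidence bound crosses it.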